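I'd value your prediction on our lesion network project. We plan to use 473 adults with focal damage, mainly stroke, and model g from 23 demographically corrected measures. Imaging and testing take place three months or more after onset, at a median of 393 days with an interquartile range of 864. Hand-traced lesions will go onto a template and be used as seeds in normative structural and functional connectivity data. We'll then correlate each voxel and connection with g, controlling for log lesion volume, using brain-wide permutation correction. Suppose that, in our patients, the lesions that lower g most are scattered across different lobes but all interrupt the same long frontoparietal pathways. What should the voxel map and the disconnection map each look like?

I start with what each test pools. A voxel test compares patients damaged at one spot with everyone else. If the harmful lesions are scattered, few share that spot, and the comparison group includes people equally impaired by a cut elsewhere along the pathway. A connection test brings those patients together, so it should have considerably more power.

I wonder whether the wide range of testing times could distort this. Most spontaneous recovery occurs in the first three months, however, and everyone is past that point. Later change should mostly add modest noise. To invent or erase a network, it would have to be comparable to the lesion effect and tied to lesion location, and nothing here suggests that. I would add log time since onset as a sensitivity check and expect little movement.

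I also consider lesion volume, since large strokes cut more long fibres. Adjusting for it will remove some real signal, but would erase the effect only if disconnection were almost determined by size. Among 473 patients, there should be enough small lesions that hit these pathways and larger ones that spare them. Vascular territories and shared fibre routes may still implicate some innocent neighbouring connections.

I therefore expect a sparse, relatively weak voxel map, with little consistent cortical localisation. Any surviving clusters should lie mainly in deep white matter where the fibres bunch together and lesions overlap, plausibly around the superior longitudinal and arcuate fasciculi, and there may be few or none. The structural disconnection map should be stronger and more coherent, showing long frontoparietal connections whose interruption predicts lower g, including links between regions that show nothing on the voxel map. The functional map should broadly agree but be more diffuse and less dependable, because white matter lesions make poor functional seeds.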